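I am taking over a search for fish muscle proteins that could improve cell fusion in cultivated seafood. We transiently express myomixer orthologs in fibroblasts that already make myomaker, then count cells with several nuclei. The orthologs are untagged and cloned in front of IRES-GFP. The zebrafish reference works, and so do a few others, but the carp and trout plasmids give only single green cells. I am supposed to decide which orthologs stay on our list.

These counts arise when transfected cells put enough working protein in their membranes to merge with neighbors. The green signal arises from separate translation at the IRES, so it cannot tell me whether there is enough myomixer. A downstream IRES-GFP can make a weak fusion protein look dead, possibly by lowering its expression. That explanation is unproven, and I do not know whether myomixer is affected, so I will test before discarding anything.

The essential job is to rebuild the panel in one backbone, with each ortholog untagged and alone on its transcript. Carp and trout go first. I will compare old and new plasmids at 18 and 48 hours in the myomaker cells, including zebrafish and empty-vector controls, with GFP in separate wells. After staining nuclei and F-actin, I will make the shortlist from syncytium frequency and size in the new format.

Tags can wait, since they may weaken a marginal protein further. An ortholog that repeatedly works only when expressed alone counts as active, with a note that detection depends on the construct.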